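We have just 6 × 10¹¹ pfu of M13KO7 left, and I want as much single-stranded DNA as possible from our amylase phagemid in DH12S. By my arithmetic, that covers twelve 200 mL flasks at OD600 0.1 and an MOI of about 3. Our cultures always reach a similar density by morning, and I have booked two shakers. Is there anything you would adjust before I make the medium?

Make two flasks and infect them at OD600 0.6. Estimate the cell count as OD600 × 8 × 10⁸ × mL, and you will see that 400 mL at 0.6 and 2,400 mL at 0.1 both contain about 2 × 10¹¹ cells. For your strain and helper, that starting count predicts the harvest, whereas morning density does not. Expect several times more per flask and a broadly similar total, with much less liquid to process.

Use 200 mL of selective 2xYT in each 2 L baffled flask, at 37 °C and 225 rpm. Give each about 3 × 10¹¹ pfu, which reaches nearly every cell, so more would be wasted. Pause shaking for half an hour, resume for 90 minutes, then add kanamycin to 75 µg/mL for the night. Resist spreading the infected cells across your spare flasks of medium, because dilution can cost you the whole yield.

Other groups have had varying outcomes. Spend a little helper first on tube cultures, checking both densities, with and without dilution, by gel.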